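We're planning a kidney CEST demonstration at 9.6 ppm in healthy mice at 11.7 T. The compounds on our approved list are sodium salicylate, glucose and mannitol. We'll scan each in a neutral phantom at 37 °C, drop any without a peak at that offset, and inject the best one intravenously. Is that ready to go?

You'll be rejecting candidates for an animal on their behavior in a tube. That goes wrong when metabolism swiftly turns a silent compound into a visible one, leaving delivery free to decide the ranking. Aspirin DL-lysine is such a case: it fails in a phantom, yet is hydrolyzed to salicylate in mice and gives more kidney contrast than sodium salicylate does.

Such a reversal requires a route to the detected molecule, and neither glucose nor mannitol has one. They contain no aromatic ring, mice don't convert them to salicylate, and their hydroxyl protons resonate close to water. Their silence at 9.6 ppm is a sound reason to drop them.

Go ahead with the screen, which should select sodium salicylate. Collect a B0 map and baselines, inject your approved dose, and follow the kidneys for 60–70 minutes, expecting the best images at around 30–40.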